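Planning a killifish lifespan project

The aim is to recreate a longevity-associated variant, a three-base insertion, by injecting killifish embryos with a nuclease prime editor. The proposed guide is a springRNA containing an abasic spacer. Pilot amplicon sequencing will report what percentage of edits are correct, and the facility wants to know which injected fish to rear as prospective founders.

1. Add a pegRNA with a 13–14-nt homology arm. In zebrafish, this gives severalfold more exact insertions than a springRNA, and the arm seems to work by annealing at the second junction.
2. Inject it beside plain and spacer springRNAs, sequencing about ten embryos each, since killifish could respond differently.
3. Divide exact reads by all reads. In zebrafish, spacers improve the percentage of edits that are correct by removing scaffold insertions, without detectably adding correct alleles.
4. Rear fish injected with the guide that wins step 3, and screen their offspring for transmission.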